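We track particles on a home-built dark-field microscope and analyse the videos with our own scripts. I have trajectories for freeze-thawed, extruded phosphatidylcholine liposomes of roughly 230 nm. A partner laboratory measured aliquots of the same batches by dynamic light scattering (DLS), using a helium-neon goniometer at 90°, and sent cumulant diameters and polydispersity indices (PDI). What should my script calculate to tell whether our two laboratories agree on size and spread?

A quick script that reweights your counts by scattering intensity would probably make the liposomes look too uniform. With your partner's optics, the thin-shell weight is greatest around 225 nm and drops to zero around 350 nm, so it favours the centre of your distribution over its edges. Expect a converted relative variance roughly 40% short of the PDI, with little gain in agreement between diameters. Reweighting also cannot recover liposomes your camera never detected.

Have the script keep number weighting throughout.

1. Record each track's number of steps and mean squared displacement. Avoid making a histogram of individual track diameters, because short tracks add spurious width.
2. Recover the size distribution by iterative maximum likelihood, starting flat. In each round, share every track among the diameter bins in proportion to the current bin weight times that track's likelihood at that diameter. Sum the shares to obtain new counts Nᵢ.
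3. Predict the mean squared displacement histogram after each round. Finish when its chi-squared against the observed histogram moves by less than 1%. Substitute a lognormal only if its likelihood is comparable, since imposing that shape tends to narrow the result.
4. Output pᵢ = Nᵢ/ΣNᵢ, the mean diameter m = Σpᵢdᵢ, and the relative variance RV = Σpᵢ(dᵢ − m)²/m².
5. List m beside the cumulant diameter and RV beside PDI for all replicates, marked as number-weighted or intensity-weighted. Use both widths to assess uniformity.

Widths within about 0.05 of each other are ordinary, and 0.08 occurs occasionally. Your mean may be up to a fifth smaller than theirs, or 25–40% smaller at a PDI near 0.3. Beyond that, exchange monodisperse beads and inspect the aliquots for aggregates.

These margins are empirical and may shift between instruments, so see whether they hold across your batches. Matching results show consistency without establishing the true width.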